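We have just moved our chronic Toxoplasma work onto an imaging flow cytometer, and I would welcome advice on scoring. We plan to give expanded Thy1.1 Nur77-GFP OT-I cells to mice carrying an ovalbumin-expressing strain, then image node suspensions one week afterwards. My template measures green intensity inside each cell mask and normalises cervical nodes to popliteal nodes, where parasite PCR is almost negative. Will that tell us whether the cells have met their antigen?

Your template could report nothing despite a strong response. Imaging measures the same GFP as conventional cytometry, and a week after transfer that signal may no longer distinguish expanded cells that met antigen. Normalising to popliteal nodes could also cancel a real effect, since distant nodes can be equally positive whatever their PCR result.

Add recipients infected with the parental strain on the same date, and stain the cells with CellTrace Violet immediately before injection. In the analysis, select focused, single, live CD8 cells that carry Thy1.1. Build masks from brightfield so that cells without dye are retained.

Measure total violet intensity, and count a donor as fully diluted when it falls within the host CD8 range. Express these as a percentage of all donors, then subtract the parental average from the ovalbumin average at each site. Look for an excess that repeats across experiments. It can reach tens of percentage points, though it will not reveal where division happened.

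Keep the green channel and compare it between infections, since evidence about when it fails is sparse.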